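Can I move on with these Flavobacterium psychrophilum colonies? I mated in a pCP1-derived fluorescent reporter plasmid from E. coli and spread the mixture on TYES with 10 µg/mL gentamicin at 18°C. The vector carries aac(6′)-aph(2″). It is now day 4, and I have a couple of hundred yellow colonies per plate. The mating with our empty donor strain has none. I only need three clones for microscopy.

Best answer: Yes, pick them today. Hundreds of colonies can mislead you in this species when you select on tetracycline-TYES, where recipients can grow by days 6–7 even if the donor had no plasmid to give. You selected on gentamicin, however, where real transconjugants are expected in 3–4 days, and your empty-donor plates are blank. That background is absent here, so you have no reason to change anything. Restreak a few colonies beside the parent strain, confirm the plasmid by extraction as usual, and take three to the microscope.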